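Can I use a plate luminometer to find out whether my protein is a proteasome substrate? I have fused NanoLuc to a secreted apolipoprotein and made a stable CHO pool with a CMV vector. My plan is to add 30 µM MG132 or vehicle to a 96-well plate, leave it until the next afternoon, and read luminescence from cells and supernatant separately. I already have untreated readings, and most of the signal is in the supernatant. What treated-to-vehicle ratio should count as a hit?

Most people would start by setting a cutoff above one and calling everything below it negative. That assumes CMV keeps synthesis steady, but a day in concentrated MG132 can deplete the transgene's mRNA. Even a real substrate could give severalfold less light in both cells and supernatant.

Your luminometer measures abundance, just as a blot does. Steady-state cellular protein is about t × m / (d + s), with m for mRNA and t, d and s for the translation, degradation and secretion rate constants. Your fusion appears to leave mostly by secretion, so losing message can easily outweigh blocking degradation.

I would proceed as follows.

1. Try 1–10 µM for 2–8 hours with matched vehicle. Keep the gentlest condition that builds up polyubiquitin without reducing viability or fusion mRNA. If the signal is low, improve detection before incubating longer.
2. Set aside RNA wells for every condition you read, because this matters most. Use DNase and controls lacking reverse transcriptase to exclude vector DNA. Confirm stable reference genes at equal RNA input, then calculate 2^(−ΔΔCt) relative to vehicle.
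3. Account for protein in lysate, supernatant and insoluble pellet. Blot the pellet, since aggregated luciferase may be dark.
4. Put the protein and mRNA ratios side by side. If both are down, degradation remains undecided, and you need a short chase to measure turnover.
5. Test an unrelated reporter in the same vector. A drop in its mRNA suggests a promoter-level or global effect. Don't invoke NF-κB without checking IκBα and nuclear p65, as its mRNA does not show its activity.
6. Repeat with epoxomicin, which is more selective. Slower protein loss with both drugs in viable cells supports proteasomal degradation.

This is a precautionary workflow. The reversal has limited documentation and may involve toxicity, and some cells increase CMV output under MG132. Your RNA wells will show which way yours go.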